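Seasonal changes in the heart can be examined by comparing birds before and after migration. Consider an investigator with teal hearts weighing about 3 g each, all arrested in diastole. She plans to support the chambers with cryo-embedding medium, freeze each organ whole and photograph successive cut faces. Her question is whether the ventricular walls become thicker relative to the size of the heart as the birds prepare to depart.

The decision that matters most is how much medium to inject. Restoring end-diastolic volume seems natural, but it supplies about three times the appropriate amount. Even one stroke volume can rupture the thin right ventricular wall during freezing. The probable reason is that the water in the medium expands while the tissue is becoming too stiff to yield. A sound appearance after injection is therefore no assurance, and the aim should be merely to keep the cavities distinct.

Begin by weighing the heart. For a mass of M grams, the predicted stroke volume is 0.175 × M^1.05 mL, and each ventricle should receive half of it. A 3 g heart has a predicted stroke volume of about 0.555 mL and thus takes about 0.28 mL per side. Any excess must be removed before cooling.

One half is a working value with limited support, and it should be checked for each new species, size range or freezing method. Freeze and section a few spare hearts, looking for splits in the right free wall and for escaped medium. Tearing calls for a smaller fraction. If cavities collapse, rule out leakage before adding more. The chosen fraction then applies to both seasons.

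Align each heart on its long axis before freezing, as an oblique cut makes walls look thicker. Advance transversely in 500 micrometre steps, taking calibrated photographs of the specimen on its holder. Select the last two consecutive sections toward the apex in which the muscular right atrioventricular valve remains visible. In both, average ten measurements distributed along each free wall, and exclude any torn heart.

Finally, divide thickness by the equivalent diameter, 2 × √(A/π), where A is the total area of the section. The result is a standardized index for comparing the seasons. The underlying thickness need not equal that at end-diastole in a living teal.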